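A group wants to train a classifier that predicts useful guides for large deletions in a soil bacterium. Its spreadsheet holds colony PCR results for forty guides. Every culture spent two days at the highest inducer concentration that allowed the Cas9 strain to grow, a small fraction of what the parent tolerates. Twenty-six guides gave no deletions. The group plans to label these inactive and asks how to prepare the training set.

Consider how each label arises. A deletion requires cutting, which depends on both guide strength and Cas9 supply. Requiring two days of growth caps that supply, so weaker guides can score zero. Yet editing requires only survival, and cells can survive much stronger induction briefly.

Therefore, retest before labeling. Grow cells uninduced, give about five times the growth-arresting concentration for one generation, staying below the parent's limit, and plate without inducer. Evidence for this rescue is limited, so include mildly induced controls. Train on frequencies from one induction condition, entering zero among n colonies as below 3/n.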